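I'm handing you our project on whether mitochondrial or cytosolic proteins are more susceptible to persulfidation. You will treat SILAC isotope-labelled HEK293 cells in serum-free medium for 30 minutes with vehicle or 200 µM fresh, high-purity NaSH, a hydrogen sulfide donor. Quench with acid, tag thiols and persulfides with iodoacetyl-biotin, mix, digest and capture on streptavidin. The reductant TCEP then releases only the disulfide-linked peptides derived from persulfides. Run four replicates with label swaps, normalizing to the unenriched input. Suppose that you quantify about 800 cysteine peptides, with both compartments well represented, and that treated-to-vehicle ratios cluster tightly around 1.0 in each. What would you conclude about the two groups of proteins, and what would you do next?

It's tempting to call the two compartments equally susceptible, but ratios of 1.0 say that neither responded, so we need to ask why. Noise is a poor explanation with 800 peptides clustering tightly across label swaps. Normalization shouldn't erase a general increase either, because you're using the unenriched input. And sulfide crosses membranes readily, so I doubt that access is the trouble.

What would it react with once inside? The sulfur in hydrogen sulfide and in a cysteine thiol is fully reduced, and joining them as a persulfide requires removing two electrons. You need either an oxidized cysteine, such as a sulfenic acid or disulfide, or oxidized sulfur, such as polysulfide. Most cysteines in both compartments are kept reduced. Aged NaSH carries polysulfides, but our fresh, pure material should contain very little.

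Could the cells make enough themselves? Ten millilitres would hold two micromoles of sulfide, but roughly a quarter is dissolved gas, and an open dish typically loses half its sulfide in five minutes or so. That could leave just a few micromolar at harvest. Mitochondrial sulfide quinone oxidoreductase does generate glutathione persulfide, but ETHE1 consumes it, while thioredoxin and millimolar glutathione can clear protein persulfides within minutes. Slow formation from a vanishing donor probably loses to removal here, though findings vary between labs, with sulfide salts clearly raising total persulfidation in some other cells and longer exposures. Nor do the 800 identifications prove that treatment worked, since they could be basal persulfides or background from ordinary disulfides.

I'm therefore confident that this result cannot rank the two groups, and I think too little reactive sulfur is the likeliest reason, although a missed transient remains possible.

Next I would replace NaSH with a defined polysulfide such as Na2S2, at roughly 25 to 200 µM for five to ten minutes. I'd run polysulfide-treated lysate alongside, because flat ratios there would point to the capture chemistry. Once intact cells show a clear increase, we can compare the compartments at doses below saturation, and describe the outcome as their susceptibility to supplied reactive sulfur.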